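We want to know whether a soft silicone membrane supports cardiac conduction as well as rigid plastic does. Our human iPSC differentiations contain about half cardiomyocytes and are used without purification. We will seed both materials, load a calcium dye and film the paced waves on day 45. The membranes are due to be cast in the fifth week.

A wave crosses the membrane only by passing between coupled cells. Dissociation breaks those contacts, so the film reflects both the material and how well the cells reconnected. Unpurified cardiomyocytes can lose much of that ability around day 20, leaving clusters that conduct poorly even after recovery. It follows that age at dissociation must be chosen separately from age at filming.

Cast the membranes earlier, seed both materials together on days 12-18, and age the cells there, always allowing at least 10 days. The boundary comes from one laboratory, so check it in your line.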